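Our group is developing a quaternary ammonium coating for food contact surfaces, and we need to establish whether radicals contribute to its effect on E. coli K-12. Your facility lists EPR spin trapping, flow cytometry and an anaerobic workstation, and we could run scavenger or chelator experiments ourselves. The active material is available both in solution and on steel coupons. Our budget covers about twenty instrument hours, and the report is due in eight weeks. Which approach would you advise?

I would start by comparing killing with and without oxygen, then use EPR only if oxygen matters. This tests whether oxygen radicals contribute, whereas detecting them shows only that they are present. Expect membrane disruption to dominate with a quaternary ammonium compound.

1. In weeks 1 and 2, find a solution dose and coupon contact time giving a 2 to 3 log kill, since complete killing hides protection. Start around 10^7 CFU/mL, sampling at 5, 15, 30 and 60 minutes. Validate a neutraliser such as Dey-Engley broth, and recover coupon survivors by vortexing with glass beads.
2. In weeks 3 and 4, spend about twelve workstation hours on three independent comparisons in both formats, including uncoated steel. Deoxygenate liquids, plastics and coupons for 24 to 48 hours, and check whether this time is billed. Split one anaerobic starter culture between conditions, match humidity, omit nitrate and plate the anaerobic samples inside the chamber.
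3. In week 5, test 0.25 and 0.5 mM dipyridyl and 100 mM thiourea separately, with additive-only and solvent controls and peroxide as a reference. Both can protect by slowing metabolism, so treat rescue as supporting evidence. Dipyridyl that is harmless alone can also increase radical signal and killing with a membrane-active compound. This varies between compounds, so check yours in solution with three hours of hydroxyphenyl fluorescein (HPF) cytometry, including no-dye controls. Lack of rescue is inconclusive unless dipyridyl lowers the signal in treated cells. Avoid EDTA, which permeabilises the outer membrane.
4. In week 6, if protection appears, use the remaining five hours for EPR with 50 to 100 mM DMPO. Include cells alone, material alone, both together and a Fenton positive control. Start in solution, because steel can generate radicals itself. Otherwise, use those hours to document membrane damage by cytometry with propidium iodide.

That leaves two weeks for repeats and writing. I would not rely on fluorescent ROS probes alone, because membrane damage alters dye uptake. If the workstation is booked up, compare catalase and superoxide dismutase mutants with their parent.

Equivalent killing without oxygen supports reporting that oxygen radicals are not required under your conditions, although they may still contribute in air. A reproducible loss of at least one log of killing, backed by rescue and EPR, supports a contribution. Base the coating claim on the coupons.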